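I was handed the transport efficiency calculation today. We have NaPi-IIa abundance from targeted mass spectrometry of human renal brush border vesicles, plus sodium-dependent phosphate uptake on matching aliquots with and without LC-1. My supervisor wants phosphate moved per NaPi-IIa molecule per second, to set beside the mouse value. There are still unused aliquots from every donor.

Ordinarily I would divide LC-1-sensitive flux by abundance, but LC-1 also silences NaPi-IIb/c. I would be assigning another 20–40% of total human uptake to NaPi-IIa while barely affecting the mouse value, creating a false species difference.

I need fresh, parallel measurements of sodium-dependent uptake with vehicle (V), NaPi-IIa-selective BAY-767 (S) and LC-1 (P). Then I can divide V − S by NaPi-IIa abundance, setting aside S − P as NaPi-IIb/c and P as non-SLC34. Until then, I will label our existing difference as total SLC34 activity.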